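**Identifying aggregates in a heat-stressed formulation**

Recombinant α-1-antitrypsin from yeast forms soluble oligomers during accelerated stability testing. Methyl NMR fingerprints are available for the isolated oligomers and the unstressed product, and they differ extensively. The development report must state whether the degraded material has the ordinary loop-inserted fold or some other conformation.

Compare the oligomers with product cleaved at P1–P1′. Digest overnight at 37 °C with bovine chymotrypsin (1:1.5 enzyme to antitrypsin, by moles), inhibit the enzyme, and isolate free cleaved monomer by anion exchange. Acquire both fingerprints under identical conditions. Accept that much of the starting material will be trapped as covalent complex. Do not substitute Glu-C to improve recovery, because its product lacks four residues of the inserted strand. That moves methyl peaks near the base of sheet A by up to roughly 0.3 ppm, falsely suggesting that the oligomers have an unusual fold.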